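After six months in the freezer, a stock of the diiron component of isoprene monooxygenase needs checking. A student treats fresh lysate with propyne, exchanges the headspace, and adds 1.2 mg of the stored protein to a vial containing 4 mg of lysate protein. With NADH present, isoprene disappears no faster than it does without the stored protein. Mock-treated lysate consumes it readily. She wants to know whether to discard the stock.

Keep the stock and repeat the assay with less of it, centring the doses on 0.1 mg per mg of lysate protein.

**1. Why does her vial not show that the stock is dead?**

Her ratio was 0.3, and even 0.25 can fail with active enzyme. Excess oxygenase can lower the total rate, probably by tying up scarce lysate partners such as coupling protein. That explanation is unproven, and the best ratio may differ between batches.

**2. What should she run and calculate?**

She should test 0.1, 0.2, 0.4 and 0.8 mg, each with 4 mg of inhibited lysate protein. Her controls are buffer, inhibited lysate, and mock-treated lysate with and without 0.8 mg of stock. That last pair reveals whether the stock suppresses working lysate. Where activity rises in proportion to dose, she subtracts the inhibited rate and divides by the milligrams added to obtain apparent specific activity.

**3. What if every dose fails?**

She should add purified ferredoxin and coupling protein, each equimolar with the oxygenase. Then she should check for the γ subunit and two irons per αβγ unit.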